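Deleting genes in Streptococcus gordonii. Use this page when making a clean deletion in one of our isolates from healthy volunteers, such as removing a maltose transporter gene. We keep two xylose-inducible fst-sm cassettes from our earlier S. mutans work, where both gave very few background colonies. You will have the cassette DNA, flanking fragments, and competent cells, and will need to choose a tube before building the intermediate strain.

1. Sequence both cassettes, because one repressor residue can change selection a thousandfold. Although alike in S. mutans, XylR(A7T) selects in S. gordonii and XylR(A7S) essentially does not.
2. Start with A7T, inserting any alternative alongside it at your target locus. The evidence covers only one S. gordonii strain, and the site also matters.
3. Plate several clones with and without 1% xylose before attempting replacement. Require normal uninduced growth and at least a thousandfold drop in CFU/mL.
4. If counts barely fall, switch variants and test another locus, because picking more colonies is impractical.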